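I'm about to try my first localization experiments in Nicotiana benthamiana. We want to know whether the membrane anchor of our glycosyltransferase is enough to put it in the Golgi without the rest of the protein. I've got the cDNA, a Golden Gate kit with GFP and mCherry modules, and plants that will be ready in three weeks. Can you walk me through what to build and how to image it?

I'd fuse the cytoplasmic tail, transmembrane helix and about ten luminal residues to GFP, keeping the flanking charges that set orientation. Assuming a typical type II enzyme, put GFP at the C terminus. Also build full-length and anchor-plus-stem versions, since the stem sometimes contributes, and ST-mCherry as your Golgi marker.

Infiltrate four- to five-week-old plants with Agrobacterium at OD600 0.1 per strain in 10 mM MES (pH 5.6), 10 mM magnesium chloride and 150 µM acetosyringone. Image the lower epidermis two to three days later, using line-sequential 488 and 561 nm excitation.

Mobile puncta overlapping ST indicate sufficiency. Choose dim cells, because overexpression backs protein up into the ER. If stacks move too quickly, soak leaf pieces in 25 µM latrunculin B for 30 to 60 minutes.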